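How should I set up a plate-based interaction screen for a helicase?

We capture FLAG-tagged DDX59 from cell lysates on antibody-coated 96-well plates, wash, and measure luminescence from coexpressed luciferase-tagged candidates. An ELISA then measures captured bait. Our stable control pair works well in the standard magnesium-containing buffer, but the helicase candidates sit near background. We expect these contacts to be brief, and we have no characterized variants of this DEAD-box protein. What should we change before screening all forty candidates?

Keep full-length wild-type DDX59 and work on the buffer first. A helicase can release partners during ATP turnover in a well just as it can on beads. Since hydrolysis needs magnesium, removing the metal at lysis may preserve complexes that assembled normally in the cell.

Rebuilding the screen around the motif II E→Q mutation is tempting because it traps Vasa complexes. Elsewhere, though, it can reduce partner binding even when the enzyme stops hydrolyzing ATP and grips RNA.

1. Prepare a base of 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Verify that the antibody coating and luciferase tolerate the reductant.
2. Make three versions. The first gets 1 mM EDTA with no magnesium or ATP. The second gets 5 mM magnesium acetate. The third gets that magnesium plus ATP or AMP-PNP.
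3. Lyse matched cells in each version, using a few likely partners and an unrelated FLAG bait as the negative control.
4. Capture for one hour at 4°C, then wash three times with the matching buffer.
5. Add detection reagent only after washing. Firefly luciferase needs magnesium and ATP, so if that is your reporter, read without any further wash.
6. Divide luminescence by the bait ELISA signal, and compare that ratio with the negative control in the same buffer.
7. Run the full panel both with and without nucleotide. Some partners require it and others are displaced by it, so one buffer can miss real interactions.
8. Verify hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. Switch to a mutant only if it outperforms wild type in this assay.

Chelation has only narrow support, so let your pilot determine whether it helps DDX59. Avoid it for complexes held together by divalent metals.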